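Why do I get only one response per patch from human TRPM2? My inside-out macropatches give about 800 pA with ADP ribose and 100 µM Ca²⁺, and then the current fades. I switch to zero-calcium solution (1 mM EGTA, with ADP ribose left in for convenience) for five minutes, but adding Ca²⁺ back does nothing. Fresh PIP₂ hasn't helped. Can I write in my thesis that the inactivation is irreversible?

You can't conclude that yet, because your "zero" is about 1 nM Ca²⁺. A state that Ca²⁺ promotes must also bind Ca²⁺ more tightly, and inactivated human TRPM2 seems to cling to it even at that concentration. Waiting longer is unlikely to help much.

The change that matters most is getting down to low picomolar Ca²⁺. Wash with 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES, brought to pH 7.1 with NaOH. Add no Mg²⁺, as it would tie up the CDTA. Take out the ADP ribose too, since it helps hold channels in the Ca²⁺-bound inactivated state. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in every bath.

On a single patch, try two minutes of EGTA and then two of CDTA, both without ADP ribose, following each with a 1–2 s pulse of both agonists. Switch fast, because revived current fades very quickly. A partial response only after CDTA points to trapping.

The evidence here is just qualitative, so that comparison matters. Even success wouldn't show that channels recover inside cells.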